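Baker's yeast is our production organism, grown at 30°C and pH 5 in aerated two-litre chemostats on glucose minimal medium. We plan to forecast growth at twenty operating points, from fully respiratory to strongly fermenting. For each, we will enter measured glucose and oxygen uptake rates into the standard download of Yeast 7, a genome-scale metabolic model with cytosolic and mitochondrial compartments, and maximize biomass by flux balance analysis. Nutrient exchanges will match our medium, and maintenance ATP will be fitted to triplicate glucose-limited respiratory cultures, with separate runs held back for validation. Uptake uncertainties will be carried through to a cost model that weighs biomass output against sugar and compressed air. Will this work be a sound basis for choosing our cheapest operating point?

With glucose and oxygen uptake fixed, your forecast depends largely on how much ATP the model extracts from them and how much it spends. Real mitochondria must continually pump protons out to drive ATP synthase. Flux balance analysis enforces no thermodynamics beyond reaction directions, so reversible transporters can form cycles that return their metabolites unchanged while moving protons out for free. If your download permits such a cycle, maximizing biomass will exploit it.

Fitting maintenance could conceal that error, because excess ATP production can be cancelled by an inflated ATP demand. Held-back respiratory runs would then agree nicely. As oxygen falls, however, the cancellation need not hold, and the model could promise too much biomass for too little air. That is exactly the trade you are pricing, and propagating uptake uncertainties would not expose it.

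The real ATP demand can shift as well. Fermenting cultures release ethanol and some acetic acid. With a pKa of 4.76, over a third of that acid is uncharged at pH 5, so it enters cells and releases protons that cost ATP to expel. This may be modest at low concentrations, but respiratory calibration cannot capture it.

Two other concerns seem minor. Sterol and unsaturated fatty acid synthesis need oxygen, but so little that aerated cultures should manage. Evolution in the chemostat generally takes tens of generations to matter, longer than you need to reach steady state.

I would not yet choose an operating point on this basis. I am fairly sure the calibration could hide an energy error, though less sure that it would change the winner. First, audit ATP production with maintenance set to zero, expecting none without nutrients and about two per glucose without oxygen, and close any offending cycles before refitting. Second, make sure your validation includes measured biomass yields from strongly fermenting cultures and the predicted cheapest point before you commit money to the ranking.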